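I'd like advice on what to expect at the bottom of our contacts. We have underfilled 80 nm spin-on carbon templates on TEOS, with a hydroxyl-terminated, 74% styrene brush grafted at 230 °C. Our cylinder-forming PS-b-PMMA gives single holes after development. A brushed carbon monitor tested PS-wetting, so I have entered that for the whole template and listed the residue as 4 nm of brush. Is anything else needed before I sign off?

Yes, you need a TEOS monitor, because the carbon one describes only your walls. Oxide can remain PMMA-wetting after the identical brush treatment. Between PS-wetting walls, it pulls down a PMMA layer that stays disconnected from the cylinder. The other halves of those chains form a PS plug, so your 4 nm could really be several tens.

Graft the TEOS coupon exactly as you did the templates. Apply lamellar PS-b-PMMA at 1.25 times its period L0, and anneal it beside similarly coated bare oxide. With PS on top, a PS-wetting substrate favors whole multiples of L0 and produces islands. A PMMA-wetting one favors (n + 1/2)L0, for integer n, and produces holes. Compare against the bare oxide, which prefers PMMA, because hot annealing weakens the top surface's preference.

If brushed TEOS gives holes, expect the plug. Its thickness is not established across grafting conditions or fill levels, so sign off only on a cross-sectional TEM measurement of your developed contacts.

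That value divided by the in-hole etch rate, plus overetch, sets your directional oxygen step. Confirm that the mask will last, and check the oxide hole diameters after transfer and stripping.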